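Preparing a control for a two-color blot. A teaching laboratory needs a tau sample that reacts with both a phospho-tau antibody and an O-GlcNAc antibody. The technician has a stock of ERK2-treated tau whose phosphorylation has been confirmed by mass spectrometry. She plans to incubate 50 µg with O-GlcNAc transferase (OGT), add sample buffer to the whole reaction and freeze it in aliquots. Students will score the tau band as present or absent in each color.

The order of modification matters when tau must afterward be enriched for O-GlcNAc by reversed-phase chromatography. Phosphorylated tau gives no useful enrichment on C8, so preparations requiring high occupancy are glycosylated and fractionated before kinase treatment. In this exercise, however, the whole reaction goes onto gels, and the sugar need only be detectable. There is no separation to protect, and the technician's plan is appropriate. Heavy phosphorylation even assists OGT modestly.

Exchange the stock into OGT buffer at pH 7.6, add 10 µM OGT and 10 mM UDP-GlcNAc, and incubate in a small volume at 31°C for up to three days. Prepare a parallel tube without UDP-GlcNAc. Stop both reactions by heating in SDS sample buffer.

Before the class, blot the two samples beside unmodified tau. At the tau position, the complete reaction should appear in both colors, the parallel tube in the phosphate color alone, and unmodified protein in neither. Choose a loading that gives clear bands, then aliquot and freeze the remainder.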